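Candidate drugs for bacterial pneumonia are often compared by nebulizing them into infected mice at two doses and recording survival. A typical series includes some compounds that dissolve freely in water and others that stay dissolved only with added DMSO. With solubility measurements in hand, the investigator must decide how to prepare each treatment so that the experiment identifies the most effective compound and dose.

Keep soluble compounds in water, use minimal DMSO for the others, and run a concurrent infected sham for each vehicle. Using 10% DMSO throughout does not guarantee cancellation, because the solvent may abolish high-dose benefit and make the lower dose look better. Support for this is limited to silver complexes in one model, so test it with bridging arms, which repeat a soluble compound in DMSO at both doses. Subtract the matching sham's survival from each arm's, then compare these benefits between vehicles, dose by dose. Where they differ, rank compounds only within a vehicle.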